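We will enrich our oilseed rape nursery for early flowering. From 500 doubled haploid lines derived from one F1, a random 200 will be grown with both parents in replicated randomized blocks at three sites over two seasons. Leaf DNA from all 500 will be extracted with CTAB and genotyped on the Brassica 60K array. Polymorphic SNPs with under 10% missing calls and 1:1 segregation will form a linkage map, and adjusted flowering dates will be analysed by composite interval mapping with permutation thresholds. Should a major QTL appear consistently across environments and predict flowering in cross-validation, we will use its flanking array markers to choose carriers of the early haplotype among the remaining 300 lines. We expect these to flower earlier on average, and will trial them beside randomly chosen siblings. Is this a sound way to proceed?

For this selection to disappoint, the link between markers and flowering in the 200 mapped lines would have to weaken in their 300 siblings. Differences in ancestry or linkage phase often cause such failures, but here all lines come from one F1 and the mapping set is random. Both groups therefore segregate for the same parental haplotypes, and their homozygosity removes dominance as a complication.

Oilseed rape's closely related A and C genomes raise a more specific concern. Array probes can detect both homoeologous regions, and exchanges between them can misplace markers. Filtering for call rate and 1:1 segregation removes many troublesome assays, while linkage mapping positions the rest by inheritance. Even a marker assigned to the wrong physical chromosome would remain useful if it cosegregated with flowering. The segregation filter might discard a region distorted by microspore culture, but that would cause a missed QTL without invalidating one that was found.

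Recombination between the flanking markers could separate a marker from the early allele. Choosing lines with the early parent's alleles on both sides leaves mainly double crossovers, which would affect roughly one percent or fewer across a 20 centimorgan interval. The estimated effect may be somewhat inflated by its selection as the strongest peak, especially if discovery precedes cross-validation. However, a major QTL detected consistently in 200 lines is unlikely to be spurious, and the expectation concerns only the direction of the average difference.

Vernalization and day length could alter the effect in a later season. Three sites over two seasons provide reasonable protection for similar growing conditions. Other loci will make some carriers late, but should largely average out. Finally, growing the selected lines beside random siblings directly measures the enrichment, although the gain will be only about half the difference between the two haplotype classes.

The work should proceed as planned. If the stated conditions are met, the risk of failure is low, and the selected lines are very likely to flower earlier on average.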